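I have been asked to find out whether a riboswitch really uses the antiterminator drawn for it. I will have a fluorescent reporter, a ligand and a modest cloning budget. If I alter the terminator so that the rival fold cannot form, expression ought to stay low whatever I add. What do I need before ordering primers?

I am tempted to invert all the shared pairs at once, but complementarity does not guarantee termination. That design leaves yxjA stuck on in E. coli. I should watch for the same here, without borrowing its thresholds.

So I need primers for one, two and three cumulative inversions from each end. Anything persistently bright gets compared with the parent, both stripped of aptamer and upstream antiterminator strand. If only the parent is dim, I have made a leaky terminator and cannot fault the model. I will stop at the smallest edit that stays off with and without ligand.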